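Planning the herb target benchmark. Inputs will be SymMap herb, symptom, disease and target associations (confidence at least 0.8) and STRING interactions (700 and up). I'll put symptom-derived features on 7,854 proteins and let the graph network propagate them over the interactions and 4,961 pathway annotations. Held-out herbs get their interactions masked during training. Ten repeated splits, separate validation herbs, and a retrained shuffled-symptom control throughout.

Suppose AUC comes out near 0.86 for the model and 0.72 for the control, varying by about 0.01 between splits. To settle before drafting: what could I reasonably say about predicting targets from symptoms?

Let's look at what the control keeps. It has the same network, pathways and frequently targeted proteins, and retraining lets it exploit them all. Its 0.72 therefore estimates what we get without the correct symptoms. Restoring them adds 0.14, far beyond the variation between splits.

Could incomplete databases create that gap? Both models face the same missing links, and unrecorded targets counted as negatives usually make discrimination harder. Uneven curation could contribute, but it would have to align symptom profiles strongly with particular targets to explain the whole gain. Missing links mainly limit how far we can extend the result to poorly documented herbs.

Could the answers enter through the features? SymMap includes inferred associations, so we should confirm that no input link was derived from a held-out herb's targets, since shuffling would destroy that shortcut too. However, the direct route from herb through symptom and disease to target is separate from the ingredient route that supplies herb targets. With features built along that route and test interactions masked, we have little reason to expect circularity.

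We can reasonably say that symptom profiles carry useful information for predicting the recorded targets of held-out herbs, raising AUC from about 0.72 to 0.86 over a matched shuffled control. We should report both numbers, since the gap is the part attributable to symptoms. The claim concerns SymMap associations, and any newly predicted target would still need experimental evidence of binding or mechanism.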